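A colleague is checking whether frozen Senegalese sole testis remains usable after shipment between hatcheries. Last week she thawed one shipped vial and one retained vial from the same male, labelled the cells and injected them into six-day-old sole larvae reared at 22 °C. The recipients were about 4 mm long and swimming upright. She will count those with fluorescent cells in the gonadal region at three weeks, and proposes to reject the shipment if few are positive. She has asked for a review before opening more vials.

The retained vial is a good control, but these recipients are too young for a low count to condemn the shipment. Despite their immature immunity, pelagic larvae can be expected to give only about one positive in ten or fewer, even with good cells. At the onset of metamorphosis, the expectation is nearer one in four. With both groups scoring low, shipping damage would be hard to see. I recommend repeating the check as follows.

1. Above all, change the recipients. Aim for day 10 at 22 °C, inspect daily, and pick larvae near 5.2 mm that have just begun transforming. An eye starting to shift is acceptable. Avoid settled fish, because incorporation falls again by then.
2. If the temperature differs, consult hatchery records. Failing that, days ≈ 220 / temperature in °C is a rough, untested guide.
3. Take shipped and retained fragments frozen alike, in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Dissociate both and stain with PKH26.
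4. Divide each spawn between the two preparations. Give the larvae one minute in seawater containing 75 mg/L MS-222, then place about 13 nL in the body cavity using a ground needle with an opening of 40–60 µm.
5. Hold replicate batches at about 20 °C beside uninjected siblings. Very young larvae often die without any injection, so losses should be judged against these controls, as should autofluorescence.
6. Three weeks later, compare positives divided by larvae examined for the two preparations, keeping survival as a separate figure.

Size each group as positives wanted / (survival × 0.27), with some to spare. That rate and the best day rest on sparse evidence, so the retained tissue should be her benchmark, and small batches injected on neighbouring days would check the timing. Her report can then address incorporation after shipping, although gamete production will remain untested.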